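A honey researcher would naturally assume that any antibacterial activity lost on adding catalase, which destroys peroxide, was due to peroxide. Yet catalase can also soften the action of methylglyoxal, another antibacterial component. Confirming that the peroxide is gone cannot expose this. In general, subtraction measures everything a treatment changes, whatever we call the result.

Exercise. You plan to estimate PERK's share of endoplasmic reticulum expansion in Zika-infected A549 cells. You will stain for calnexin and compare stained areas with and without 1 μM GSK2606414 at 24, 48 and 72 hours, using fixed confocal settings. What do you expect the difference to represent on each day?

Solution. The inhibitor corresponds to catalase and PERK to peroxide, so look for a counterpart to methylglyoxal. The neighbouring sensor IRE1α is one. In this system, the drug partly reduces its phosphorylation at 48 and 72 hours, but not at 24, by an unknown route. The first day's difference is therefore the easiest to assign to PERK. Later differences may include both sensors, overstating PERK's share if IRE1α also promotes expansion.

Accompany every imaging time with blots for PERK, phospho-IRE1α and total IRE1α. ATF4 and spliced XBP1 are unsuitable, since they subside while the sensors remain phosphorylated. With R as phosphorylated over total IRE1α, calculate percent inhibition as 100 × (1 − R with drug / R with vehicle). Titration doesn't yield a selective dose here, so test late differences by depleting PERK.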